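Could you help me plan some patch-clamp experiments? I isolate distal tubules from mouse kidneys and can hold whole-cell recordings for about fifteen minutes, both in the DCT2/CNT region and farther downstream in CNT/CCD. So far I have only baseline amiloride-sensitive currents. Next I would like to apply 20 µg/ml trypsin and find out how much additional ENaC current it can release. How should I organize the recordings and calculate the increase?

Read every cell at +3 minutes, and compare it with mock-treated cells read at that same moment. Waiting for a plateau fails because the response generally crests at 3–5 minutes and then fades. Meanwhile, CNT/CCD current creeps upward without any enzyme, inflating a simple before-and-after ratio.

1. Put 2 µg/ml soybean trypsin inhibitor in all trypsin-free baths to guard against contamination.
2. Cycle 4 µM amiloride off and on every two minutes, with complete washout. Each cycle's unblocked minus blocked current is ΔI.
3. Collect two baseline cycles, taking the second, at −1 minute, as your reference.
4. At zero, introduce trypsin into both solutions, or perform the mock exchange. Continue beyond five minutes.
5. Calculate R = ΔI(+3)/ΔI(−1), and subtract the mean mock R for the same segment and genotype.

Plot both time courses, looking for rapid activation that separates from slow drift. Keep the segments apart and report absolute currents too. The schedule reflects one laboratory's experience, so if your pilots peak elsewhere, move the reading for everyone before collecting data.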